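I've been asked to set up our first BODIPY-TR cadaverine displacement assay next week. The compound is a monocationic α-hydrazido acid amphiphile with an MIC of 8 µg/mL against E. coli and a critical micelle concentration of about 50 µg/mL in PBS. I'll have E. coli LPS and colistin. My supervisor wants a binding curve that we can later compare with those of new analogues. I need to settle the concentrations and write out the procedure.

My instinct is to crowd the doses toward 50 µg/mL to get a plateau. That would be a mistake with this class, whose signal rises to about the MIC and falls at two to three times the MIC. The fall can show up at half the critical micelle concentration, so 50 is no safe ceiling. Low doses should be readable, with a quarter of the MIC giving roughly 40% of colistin's response.

1. I'll prepare LPS at 20 µg/mL and probe at 4 µg/mL in PBS with 1 mM EDTA, and mix them into 50 mM Tris, pH 7.4. I'll make a matching set without LPS.
2. I'll stir at 37 °C for 2 hours.
3. I'll add compound to both sets at 1, 2, 4, 8, 16 and 32 µg/mL. I also need LPS plus probe alone (F0) and with 60 µg/mL colistin (Fref).
4. After another 30 minutes of stirring, I'll read each sample (F) at 580 nm excitation and 620 nm emission.
5. I'll calculate 100 × (F − F0)/(Fref − F0) for the LPS samples and plot both sets before fitting anything.

If the LPS curve rises or plateaus and the other set is flat, I can use all six doses. If only the LPS curve falls, I'll work below its peak. If both fall, I'll move lower or choose another binding assay.

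A flat LPS-free set won't make falling points usable. It checks for direct quenching, but could miss other possible causes, such as probe precipitating with the complexes.

If there isn't enough compound for everything, I'll try 1, 2, 4 and 8 µg/mL first and inspect that curve. Either way, I'll show any falling points, keep them out of the fit, and avoid calling the peak saturation. The later analogues will each get their own curve, and I'll compare the rising parts at matched molar concentrations.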